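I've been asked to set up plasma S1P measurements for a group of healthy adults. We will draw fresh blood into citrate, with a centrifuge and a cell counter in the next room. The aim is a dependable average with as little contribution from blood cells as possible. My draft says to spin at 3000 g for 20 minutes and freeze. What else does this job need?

My draft assumes that more spinning always means less S1P. That holds while I am clearing out abundant platelets, but in fresh, healthy citrate plasma the reading turns slightly upward again at 2000 g or more for 20 minutes. The minimum lies at 1000–2000 g for 10 minutes, provided most platelets are gone.

I'll therefore start with an immediate spin at 1500 g for 10 minutes. Other labs don't all get the same ordering, so I need to divide several donors' blood between that setting and 2000 g for 20 minutes, and measure both platelets and S1P.

If my moderate spin leaves many platelets, I'll spin the separated plasma at 15,000 g for 10 minutes before freezing. That clears nearly all of them, and repeating the comparison will tell me what it does to S1P. If it leaves few, I'll keep it whichever way the readings fall.

For the main collection I'll fix that procedure, take the plasma off at once, store it at −80 °C, and correct for the 10% citrate dilution.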